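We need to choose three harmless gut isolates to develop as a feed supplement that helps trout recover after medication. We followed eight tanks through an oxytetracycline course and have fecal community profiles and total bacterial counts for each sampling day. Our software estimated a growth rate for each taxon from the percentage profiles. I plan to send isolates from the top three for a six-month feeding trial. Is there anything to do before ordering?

Yes, because your shortlist depends on the most fragile output. Divide all counts by their common mean and find the variance. If medication has driven it to around 1 or above, set the ranking aside. Lotka-Volterra growth estimates from log-ratios may then order taxa quite differently from estimates that use counts. Drug responses are generally the most dependable and interactions reasonably so, despite load entering the equations only through interactions.

Rebuild the shortlist with your totals. For K taxa, calculate x = scaled count × (p + 0.001)/(1 + 0.001K). Ridge-regress Δlog xᵢ/Δt on the preceding x values and medication, tuning growth, interaction and drug penalties separately on excluded tanks. The intercepts are your absolute growth estimates.

Refit the log-ratios against proportions in the same way, using a stable, always-detected reference. Subtract that reference's parameters from the absolute fit and correlate each class, since this guidance is tentative and comes from mice. If growth disagrees, favor the count-based candidates, and confirm their growth experimentally before committing six months.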